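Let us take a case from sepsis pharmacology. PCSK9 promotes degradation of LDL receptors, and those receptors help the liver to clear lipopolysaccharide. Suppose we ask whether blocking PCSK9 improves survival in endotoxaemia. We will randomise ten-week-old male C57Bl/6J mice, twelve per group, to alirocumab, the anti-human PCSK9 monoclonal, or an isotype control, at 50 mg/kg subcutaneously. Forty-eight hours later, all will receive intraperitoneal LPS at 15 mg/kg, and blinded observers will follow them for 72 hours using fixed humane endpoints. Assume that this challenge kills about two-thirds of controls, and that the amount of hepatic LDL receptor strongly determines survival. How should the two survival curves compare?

We would expect the alirocumab group to survive better. Blocking PCSK9 spares hepatic LDL receptors, 48 hours is enough for the antibody to be absorbed and receptor levels to rise, and we have assumed that those levels strongly determine survival.

We might wonder whether an antibody raised against human PCSK9 will block the mouse protein. If it barely bound, we would effectively have two control groups, and overlapping curves would tell us nothing about the target. Alirocumab does, however, cross-react with mouse PCSK9, and the dose leaves ample room for somewhat weaker binding. A 25 g mouse receives 1.25 mg, which should give plasma concentrations very roughly in the micromolar range, against a few nanomolar of circulating PCSK9. Even if the affinity were tens of nanomolar, or PCSK9 rose severalfold with treatment and inflammation, nearly all of it would be bound. IgG also persists for days, so the blockade should cover the observation period.

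The species difference therefore leaves our prediction intact. We expect the control curve to fall to about four survivors out of twelve by 72 hours, and the alirocumab curve to lie above it, with fewer mice reaching the endpoint and those probably doing so later. With twelve per group, only a large gap will reliably reach significance in a log-rank test, but under our assumptions the expected result is better survival with alirocumab.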